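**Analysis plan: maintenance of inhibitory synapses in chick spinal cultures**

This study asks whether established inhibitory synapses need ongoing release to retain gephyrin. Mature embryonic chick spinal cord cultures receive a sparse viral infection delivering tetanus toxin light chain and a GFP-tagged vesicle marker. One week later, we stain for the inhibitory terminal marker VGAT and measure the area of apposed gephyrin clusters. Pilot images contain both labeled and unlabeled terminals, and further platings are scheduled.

**Primary contrast.** Sister coverslips will receive toxin or matched reporter-only virus on the same day, at similar sparseness. We will compare gephyrin at GFP-positive, VGAT-positive contacts between arms, using receiving cells without GFP. Coverslip will be the treated unit and plating the block.

**Rationale.** Unlabeled terminals in toxin cultures will not serve as controls. The enzyme can eliminate VAMP2 while its reporter remains undetectable, so any intensity cutoff could admit silenced terminals and pull the estimate toward zero.

**Validation.** Support for this concern is qualitative and limited to one culture system. We will therefore stain parallel coverslips for uncleaved VAMP2, selecting VGAT puncta with the VAMP2 channel hidden. Contamination will be estimated as (q − b)/(s − b), where q and s are the VAMP2-negative fractions of unlabeled and labeled terminals in toxin cultures, and b is that fraction in toxin-free cultures. Evoked FM dye loading will test the release block.

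**Interpretation.** We will compare network activity between arms and will not claim synapse specificity from this contrast alone.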